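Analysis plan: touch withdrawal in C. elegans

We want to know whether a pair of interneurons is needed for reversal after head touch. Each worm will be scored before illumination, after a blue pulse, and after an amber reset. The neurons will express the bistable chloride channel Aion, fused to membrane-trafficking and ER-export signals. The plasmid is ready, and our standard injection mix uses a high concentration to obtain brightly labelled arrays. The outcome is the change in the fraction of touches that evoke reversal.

We will inject a dilute mix alongside the standard one and prefer the lowest expression that silences. The added signals deliver channel to the surface more efficiently, so less is needed, and excess can disturb behaviour before illumination. Selecting the brightest worms could therefore shrink the very response we intend to suppress. This concern comes from one fly circuit, so its size in worms must be measured.

The analysis will proceed in this order.

1. For each line, compare reversal in dark-reared, retinal-fed worms with the uninjected strain and with transgenic worms raised without retinal. Score under light that does not activate the channel, and report differences with confidence intervals.
2. If the baseline is abnormal, exclude light leaks and move to lower expression. A further drop under blue light does not qualify the line, because impaired neurons can still be inhibited.
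3. Raise expression only if the baseline is normal and silencing is inadequate.
4. Check duration and immediate reset in separate worms.

Only lines that pass will enter the before-and-after comparison.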